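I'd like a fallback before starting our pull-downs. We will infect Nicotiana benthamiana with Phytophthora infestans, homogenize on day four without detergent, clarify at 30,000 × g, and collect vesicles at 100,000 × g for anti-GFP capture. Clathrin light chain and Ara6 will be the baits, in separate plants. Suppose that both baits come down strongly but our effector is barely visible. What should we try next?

Most people would blame the beads, but strong bait recovery would show that they work.

I would look upstream, where you remove part of the sample without measuring it. A step meant to get rid of bulky rubbish also takes any target that comes in a bulky form, leaving a deceptively low reading. People counting bacteria on roots meet this when rinsing tears away thick biofilms, making prolific strains seem ordinary.

Your clarifying spin is that rinse. It takes out larger compartments while leaving enough labelled material to give handsome bait bands. You could end up abandoning a real association, or growing many more plants only to discard the best material again.

Try capturing from the 30,000 × g pellet, preferably from the very first run. In this infection, effectors come down with either bait mainly from there, and only faintly from the 100,000 × g pellet that the size of coated vesicles would suggest. This is probably because plant clathrin, like Ara6, is found on endosomes. Few effectors have been examined, so test yours in both fractions.

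Remove debris first, collect each pellet, resuspend without detergent, and give each its own beads. Don't choose from crude blots or endosomal markers, which can be positive for both. Load eluates representing the same amount of leaf, and compare the effector bands directly and after dividing by recovered bait.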